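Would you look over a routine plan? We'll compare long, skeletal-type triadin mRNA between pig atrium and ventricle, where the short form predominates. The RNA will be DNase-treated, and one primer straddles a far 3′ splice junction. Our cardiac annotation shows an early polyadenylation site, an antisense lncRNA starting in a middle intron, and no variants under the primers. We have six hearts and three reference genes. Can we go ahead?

Most people would ask about genomic DNA, but your DNase step and junction primer cover that. My concern is that one attribute is serving as proof of identity, on the strength of a catalogue that may be incomplete. Uncatalogued things with that attribute swell the tally. In chickpea, pinkness ordinarily identifies infected root nodules, until cytokinin treatment produces uninfected ones that are pink as well.

Your possible source of mimics is the lncRNA's promoter. In mouse heart, the internal antisense promoter also sends out a sense RNA, with an unannotated first exon joined to triadin's downstream exons. I can't say that pig does the same. If it does, you'll overestimate long mRNA, and a difference between chambers might just reflect that promoter's activity.

Order another pair first, with the forward primer in a host exon before the promoter and the reverse in one after it. An internally started RNA can't give that product. Run both assays against pig skeletal muscle as calibrator. If the distal estimate is much higher, check for an internal start by 5′ RACE, and base the chamber comparison on the bridging pair.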